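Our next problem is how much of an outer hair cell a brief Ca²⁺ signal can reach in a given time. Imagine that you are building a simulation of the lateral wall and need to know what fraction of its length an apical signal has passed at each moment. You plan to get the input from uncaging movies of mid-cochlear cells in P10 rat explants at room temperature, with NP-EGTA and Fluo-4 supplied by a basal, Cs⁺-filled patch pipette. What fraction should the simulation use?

For a roughly steady front, the fraction is vt/L, capped at one, where v is speed, t is elapsed time and L is wall length. Everything rests on v. Now, in these cells, whole-cell loading gives apex-to-base spread about three times slower than in intact cells loaded with AM esters. Use the patched value, and your simulated front will be only about a third of the way down when the front in an intact cell reaches the bottom.

So get your movies without patching. Soak the explants for 40 min at 37°C in DMEM with 20 µM each of NP-EGTA AM and Fluo-4 AM, plus 250 µM sulfinpyrazone. Rinse three times in L-15, image immediately at 22–24°C, flash the apex and follow the ΔF/F₀ front.

These bigger responses probably saturate the dye, which could overstate v. If they flatten at the top, dim the flash until they are clearly smaller, and carry any change in speed into the model as a dependence on amplitude. Then calculate your fraction using the intact-cell v.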